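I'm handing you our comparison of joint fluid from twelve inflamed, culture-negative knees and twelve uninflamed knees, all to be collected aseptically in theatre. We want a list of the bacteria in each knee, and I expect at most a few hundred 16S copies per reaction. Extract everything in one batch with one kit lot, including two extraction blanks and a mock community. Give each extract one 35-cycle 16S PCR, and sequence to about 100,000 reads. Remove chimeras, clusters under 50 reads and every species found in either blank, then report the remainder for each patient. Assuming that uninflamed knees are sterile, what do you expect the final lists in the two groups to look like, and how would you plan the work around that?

Let's start with what a sterile knee would give us. At a few hundred copies per reaction, reagent DNA could supply nearly everything, with the rarer contaminant species arriving as one molecule or none. Thirty-five cycles and 100,000 reads can turn a single molecule into hundreds of reads, so the 50-read cutoff would let it through.

Would the blanks remove it? They should catch the common contaminants, but they are only two small draws from a long tail of rare ones. Each knee draws a different handful. Subtraction therefore removes what everyone shares and leaves what looks like a personal flora. Using one batch and lot rules out a batch difference without touching this sampling problem, and a concentrated mock community would hardly reveal it.

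Could the uninflamed knees at least serve as the background for the inflamed ones? Collection is the same, but inflammation brings leukocytes and much more human DNA. That DNA can act as a carrier, improving recovery of trace contaminants, or it can interfere with amplification and take up reads. I can't tell which effect would win, but either could separate the groups with no bacteria in any joint. Plain blanks would mimic neither.

So I expect, with fair confidence, that most knees in both groups will have a nonempty, idiosyncratic list, largely of water and skin organisms. The inflamed lists might be longer or shorter, and a real infection could be hidden among them. What should distinguish it is recurrence, since an organism present in reasonable numbers will appear in another portion of the same fluid, whereas a stray molecule rarely will.

I would therefore split each fluid into two independently extracted and amplified portions. I would also replace the two blanks with about a dozen, carrying clean human DNA across the range expected in both groups and duplicated in the same way. Report a species only when it recurs in both portions and clearly exceeds the matched blanks, and accept that for many knees the answer will be nothing detected above background.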